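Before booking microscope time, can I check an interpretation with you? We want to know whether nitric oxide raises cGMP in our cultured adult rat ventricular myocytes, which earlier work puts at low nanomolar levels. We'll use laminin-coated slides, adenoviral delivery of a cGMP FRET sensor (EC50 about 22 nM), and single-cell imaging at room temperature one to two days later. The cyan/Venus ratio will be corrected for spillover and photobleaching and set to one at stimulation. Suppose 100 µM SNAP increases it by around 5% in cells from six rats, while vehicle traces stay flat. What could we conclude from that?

With such a sensitive sensor, I would first compare resting cGMP with the available headroom. Assuming simple binding, 2–10 nM against an EC50 of 22 nM gives roughly 10–30% occupancy. Reaching 90% would take about 200 nM, far above your expected baseline. An already saturated sensor also could not give the further rise you describe. It might approach saturation after SNAP, but that would only understate the increase.

Could SNAP change the ratio directly? It absorbs weakly at cyan excitation and emission wavelengths, so 100 µM across roughly a millimetre should remove well under 0.1% of the light, against your 5% signal. Meanwhile, it needs to supply only nanomolar NO to activate soluble guanylyl cyclase, which is readily achievable within minutes at room temperature. Flat vehicle traces argue against drift or addition artefacts.

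Provided cGMP binding raises cyan/Venus in your construct, you could conclude that the NO donor raises cGMP in these cultured myocytes. The 5% is a sensor response, so converting it to a concentration or fold change would need calibration. Block by ODQ would confirm the route through soluble guanylyl cyclase, but your interpretation is sound and I would book the time.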